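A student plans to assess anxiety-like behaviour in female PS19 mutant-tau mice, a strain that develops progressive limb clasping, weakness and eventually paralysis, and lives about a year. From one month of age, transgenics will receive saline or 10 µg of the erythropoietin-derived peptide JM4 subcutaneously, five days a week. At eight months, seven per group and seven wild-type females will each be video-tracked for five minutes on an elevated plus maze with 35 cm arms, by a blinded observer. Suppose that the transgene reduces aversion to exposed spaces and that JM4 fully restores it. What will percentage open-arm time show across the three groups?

The elevated plus maze sets a mouse's urge to explore against its aversion to exposed spaces, so weaker aversion raises the share of time spent on the open arms. Weakness could distort that share if mice were stranded where they stopped. However, paralysis comes late in this strain, and eight-month-old females should generally manage 35 cm arms, as their tracks will show. Slower walking mainly reduces distance and entries, with much less effect on how time is divided.

Saline-treated transgenics will therefore show the highest percentage of open-arm time. Wild-type mice will favour the closed arms, and JM4-treated transgenics will fall to about the same low open-arm percentage as wild type.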